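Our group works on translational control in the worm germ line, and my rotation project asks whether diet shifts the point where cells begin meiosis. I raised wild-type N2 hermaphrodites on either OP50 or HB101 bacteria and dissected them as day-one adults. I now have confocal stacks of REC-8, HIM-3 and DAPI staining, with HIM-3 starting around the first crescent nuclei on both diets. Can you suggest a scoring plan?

The standard approach marks entry where HIM-3 replaces nucleoplasmic REC-8, and its weakness is that an RNA regulator mutant such as gld-1 gls-1 can enter meiosis with no detectable HIM-3. Your animals are wild type, however, and HIM-3 appears with the crescents on both diets, so that concern does not apply. Use the stacks you have. With the diet labels hidden, count cell rows from the distal tip to where nucleoplasmic REC-8 drops and HIM-3 and crescents appear. Then compare diets, treating each gonad as one observation.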